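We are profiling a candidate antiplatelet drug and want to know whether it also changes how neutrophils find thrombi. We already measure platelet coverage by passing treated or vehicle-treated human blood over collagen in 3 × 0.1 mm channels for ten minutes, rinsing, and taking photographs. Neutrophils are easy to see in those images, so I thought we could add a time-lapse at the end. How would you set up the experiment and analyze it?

Record the time-lapse before any rinse, while whole blood is still flowing and feeding the thrombi. Washout or stopped flow slows healthy neutrophils and erases their upstream bias. Your vehicle control would then look inhibited, which could hide a real drug effect. Do not assume that platelet-poor plasma can replace blood either.

1. Coat the channels with 0.2 mg/mL fibrillar collagen.
2. Collect blood into hirudin and use it within three hours. Split each donation between drug and vehicle, and stain directly with 1 µM DiOC6 and 2 µg/mL Hoechst.
3. Set the wall shear rate γ to 100 s⁻¹. With width w and height h, Q = γwh²/6 gives 30 µL/min, so each channel needs 0.9 mL plus dead volume. Guidance is less reliable at 200 s⁻¹, and cells mostly roll downstream at 300–500 s⁻¹.
4. Give the thrombi ten minutes to develop, then film for twenty at the same blood flow. Segment them at successive times to follow their edges.
5. Use the tracks and speed distributions to separate rolling from crawling. For crawling cells, measure speed, each step's angle to the flow, and distance from cell center to the nearest thrombus edge.
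6. Within each donor and condition, compare those distances with an equal number of random tracks, matched in length and speed and started at random points in the same field.

Confirm that vehicle samples show upstream movement and greater proximity than chance, allowing for wandering cells and an occasional donor without clear proximity. If direction is absent, inspect flow, shear and thrombus growth. Judge the drug on direction as well as speed, because platelet inhibition can remove the bias while leaving speed intact.

Run washout separately as a negative control. Evidence on the size of its effect is limited, so measure it in your channels. You can still rinse for endpoint staining after filming.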